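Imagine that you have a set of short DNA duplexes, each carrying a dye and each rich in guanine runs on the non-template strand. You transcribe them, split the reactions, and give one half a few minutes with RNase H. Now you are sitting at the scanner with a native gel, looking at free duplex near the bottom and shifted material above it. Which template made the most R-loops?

Many of you will want to measure what the enzyme took away. But think about the strand that the RNA displaced. It can fold into a G-quadruplex, and an R-loop with a stable quadruplex may outlast a mild digest. The shorter the quadruplex loops, the more tends to remain. Your error therefore changes with sequence, and even your ranking may be wrong.

So go to the lane that never saw RNase H. Add the faster and slower R-loop bands, divide by all the DNA signal in the lane, and multiply by a hundred.

How do you know they are R-loops? Replace GTP with ITP plus GMP, which weakens the hybrid, and both should go. Use 7-deaza-GTP plus GMP, which keeps the RNA out of quadruplexes, and only the slower should go. Then run DNA folded into a quadruplex without transcription. That marker should sit just above duplex, well below your bands.

Laboratories have had mixed results here, and warmer, longer digestion can remove the survivors. Check your own template and enzyme with time courses at 25 and 37 degrees Celsius.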